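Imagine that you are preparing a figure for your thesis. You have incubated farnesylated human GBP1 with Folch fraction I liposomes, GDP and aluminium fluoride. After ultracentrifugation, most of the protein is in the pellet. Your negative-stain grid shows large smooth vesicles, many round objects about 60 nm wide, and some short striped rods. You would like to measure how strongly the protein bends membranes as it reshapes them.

Before you measure curvature, ask whether those small objects contain any membrane. Activated GBP1 can put its farnesyl groups into a bilayer or tuck them inside a polymer of its own. With Folch, the polymer usually wins, despite the lipid's negative charge. Face-on, it is a disc about 59 nm across, with a dense hub and an outer ring. Sideways, it is a stack with stripes about 8 nm apart. Those are probably your round objects and rods, and they pellet perfectly well alone.

First, and above all, change the lipid to brain polar lipid extract. If you must keep Folch, add 25% cholesterol and use polar extract as your positive control. Do not count on 10% phosphatidylserine or PI(4,5)P2 to rescue it.

Second, extrude to 100 nm and combine 0.5 mg/ml liposomes with 10 µM protein in buffer containing magnesium. Add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and wait 10–15 minutes at room temperature. Avoid GTP, because the assembly it supports is transient.

Third, measure binding by FRET. Put Alexa Fluor 488 near the protein's C-terminus and 0.5% rhodamine-PE in the membrane. Excite at 495 nm, subtract the directly excited acceptor signal, and calculate I590/(I590 + I520) before and after activation. Binding gives a clear rise.

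Fourth, titrate protein until that ratio levels off. Expect to need around 10 µM on polar extract, and repeat for each mixture.

Fifth, dilute tenfold and stain, alongside a reaction without liposomes. Look between the vesicles as carefully as at their edges. A coat follows the outline as a fringe about 28 nm deep, although all these cryo-EM dimensions can shift in stain. Believe it when FRET agrees.

The evidence for this lipid preference is limited, and laboratories do not all agree, so run your own extracts side by side.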